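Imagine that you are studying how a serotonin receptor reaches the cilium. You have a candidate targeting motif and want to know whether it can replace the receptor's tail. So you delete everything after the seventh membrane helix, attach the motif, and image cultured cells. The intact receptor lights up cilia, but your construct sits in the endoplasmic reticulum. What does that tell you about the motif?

It tells you little so far. Your cut may have removed a lysine or arginine that helps anchor the helix, and leaving the reticulum can require both that residue and the motif. Putting back the whole tail would not separate their roles from those of everything else.

Look at the junction. If the residue is missing, test four tailless receptors, adding nothing, the motif, the residue, or both. If only the last escapes, your cut probably hid a functional motif. The evidence comes from just one receptor, so let those four constructs tell you about yours.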